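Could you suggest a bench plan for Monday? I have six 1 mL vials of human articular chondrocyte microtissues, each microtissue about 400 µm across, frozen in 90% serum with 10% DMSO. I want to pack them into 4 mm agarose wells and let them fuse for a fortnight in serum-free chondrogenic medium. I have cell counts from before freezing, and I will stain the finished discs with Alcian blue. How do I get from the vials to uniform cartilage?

Remove the DMSO first, keeping protein high. Thaw at 37 °C and wash each vial in 10 mL of warm, DMSO-free medium containing 90% serum. Give five minutes in 50% serum and five in 10%, then wash and resuspend in chondrogenic medium, all warm.

Going straight into serum-free medium can kill surface cells, presumably through oncotic shock as protein falls. Overall viability stays fairly high, but those surfaces become lasting, glycosaminoglycan-poor seams, and your discs stain more weakly. The evidence is preliminary, so compare both routes with never-frozen microtissues, inspecting the joints.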